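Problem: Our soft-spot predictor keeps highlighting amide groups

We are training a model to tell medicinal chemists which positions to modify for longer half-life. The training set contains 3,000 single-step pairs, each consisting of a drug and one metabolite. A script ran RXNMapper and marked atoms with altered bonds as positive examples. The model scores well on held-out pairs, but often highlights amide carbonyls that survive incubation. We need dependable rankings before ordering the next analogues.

**Likely cause.** The training labels may contain invented sites. A hydroxylation record supplies no oxygen donor, and RXNMapper can map an amide oxygen onto the new hydroxyl. The carbonyl then becomes a positive example. Held-out labels share the error, so good scores cannot exclude it.

**Check.** Open hydroxylations with labelled carbonyls and trace the new oxygen's map number. How much error this mechanism explains is uncertain, so confirm it in your records.

**Fix.** Rebuild the labels with maximum common substructure (MCS) alignment before tuning the model. Expect raw exact agreement with experts to rise from about half to about two thirds. LocalMapper should do similarly well.

Then apply chemical rules to standardised structures. Label the attachment atom for additions, the departing carbon for dealkylations and the carbonyl carbon for ester hydrolysis. Add symmetry equivalents and review complex changes manually.

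**Verify.** Hand-label about 140 random pairs and report exact, partial and neighbour-only matches separately. An overlap score would pass a correct site accompanied by a false carbonyl. Retrain, then evaluate against hand labels kept out of training.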